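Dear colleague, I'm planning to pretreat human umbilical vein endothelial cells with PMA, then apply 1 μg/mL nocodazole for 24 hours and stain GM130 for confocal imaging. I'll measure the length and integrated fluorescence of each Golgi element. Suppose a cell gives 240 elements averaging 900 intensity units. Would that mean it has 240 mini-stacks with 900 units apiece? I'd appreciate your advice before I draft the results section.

Reading each element as one mini-stack is customary, but under your conditions some can be pairs. Any pairs would make 240 an undercount and 900 an overestimate. What you could state is 240 objects at 900 units per object.

With this regimen, about half the objects can fall in a two-stack length class. Please don't divide by 1.5 on that basis. How many are true pairs is unresolved, as many may be large singles or lengthened by blur. Results also vary among laboratories, so I would test your cells as follows.

1. Gauge the blur with beads, and graph each element's length against its integrated fluorescence, leaving the data unbinned.
2. See whether a second population sits near twice the length and twice the signal. If the distribution is instead broad and continuous, stay with object values or count resolved stacks.
3. Inspect a sample by electron or super-resolution microscopy. A single narrow population that proves to be individual stacks would vindicate your original reading.
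4. Should pairs be confirmed, I would first try giving each element n = max(1, round(L/l)) stacks. Here L is its length and l is a single stack's length, which you should calibrate, starting from about 0.6 μm. Take the nearest integer, as always going up would misclassify about half the singles when l is near their median.
5. Divide the cell's total element signal by the sum of n. If a quarter of your elements were pairs, for instance, you would have 300 stacks, and 216,000 units divided by 300 gives 720 each.
6. Set that beside the mean of the single-sized elements, and see how it responds to changes in l and the threshold. These counts are of unproven accuracy, and scoring large singles as pairs gives too little per stack.

Draft the results per object, and convert only by a pair fraction that you have measured, confirmed and reported.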